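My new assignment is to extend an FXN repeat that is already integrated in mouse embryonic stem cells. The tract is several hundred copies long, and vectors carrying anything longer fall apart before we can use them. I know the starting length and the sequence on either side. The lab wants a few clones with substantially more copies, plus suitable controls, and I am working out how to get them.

A long FXN tract usually survives a neighboring double-strand break at its original length, while a few percent of clones gain roughly one or two hundred copies. That makes wild-type Cas9 my choice. A nickase would spare the flanks, but its ability to expand C9orf72 does not appear to extend to this repeat.

I will mix 120 pmol of Cas9 with 230 pmol of one guide cutting unique sequence about 15 bp away, then electroporate two million cells without donor or selection. They go onto feeders, then onto gelatin two days later. On day ten I will pick 200–300 colonies, alongside untreated subclones.

PCR beside parental DNA will identify longer products. A blank lane could mean a lost primer site, so it does not count. Long reads will establish length, purity and mosaicism. I will also sequence both flanks and keep cut, unexpanded siblings to control for indels.

Support for this is limited and mixed across labs. I will estimate my own frequency, p, from the first plate and pick at least ln(0.05)/ln(1−p) colonies for a 95% chance of one success.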